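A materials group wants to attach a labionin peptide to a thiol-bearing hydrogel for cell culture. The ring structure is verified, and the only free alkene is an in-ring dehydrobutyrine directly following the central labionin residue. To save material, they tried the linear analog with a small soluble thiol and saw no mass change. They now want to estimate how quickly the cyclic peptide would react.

The alkene sits beside labionin, so the linear rate cannot stand in for it. Thiol addition makes a planar carbon tetrahedral, and ring distortion probably pays part of that cost beforehand, outweighing the quaternary neighbor's bulk. With excess thiol, unreacted peptide decays as exp(−kt), giving k = −ln(1 − f)/t, where f = adduct/(adduct + unreacted) for similar ionization. Cyclization can raise k more than tenfold, converting most peptide within hours. Generality beyond one scaffold is unknown, so measure the cyclic peptide's +78.01 Da adduct after one and five hours in 10 mM β-mercaptoethanol, pH 8.0, at 37 °C.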